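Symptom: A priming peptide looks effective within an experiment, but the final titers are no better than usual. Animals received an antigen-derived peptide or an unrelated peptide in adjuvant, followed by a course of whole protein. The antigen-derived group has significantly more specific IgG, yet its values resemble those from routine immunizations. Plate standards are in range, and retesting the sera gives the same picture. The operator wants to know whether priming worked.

Cause: This pattern can arise when priming helps during a generally weak run, or when priming does nothing and the unrelated peptide depresses its own group. That loss can be about half a log. A clean homology search and a negative assay after priming do not exclude it.

Remedy: Historical titers cannot separate these explanations. Repeat with an adjuvant-only priming group beside both peptide groups, keeping the protein course identical. Use ANOVA on log10 titers and read the Tukey intervals as follows.

- If the test peptide exceeds both other groups, report enhancement.
- If it lies close to adjuvant alone and the unrelated group is lower, report suppression by the control.
- If the intervals are broad, leave the question open.

At the last bleed, also test for antibodies to the unrelated peptide, since these may emerge late.

Limits: Suppression is sparsely documented and its frequency is unknown, so never adjust existing values by a fixed factor. Pending the repeat, state only that the two groups differ.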